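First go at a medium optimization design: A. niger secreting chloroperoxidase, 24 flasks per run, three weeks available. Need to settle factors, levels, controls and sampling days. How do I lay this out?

Run three rounds of one week each: screen, optimize, then confirm. Prepare one counted spore stock beforehand, enough for all 72 flasks.

In week one, use a 16-flask half-fraction factorial with five factors, which separates main effects and two-factor interactions. Assuming a glaA promoter, I'd choose these levels:

- Set maltose at 20 and 60 g/L.
- Set sodium nitrate at 3 and 9 g/L.
- Set soy protein at 0 and 5 g/L, from an autoclaved 50 g/L stock.
- Set hemin at 0 and 200 mg/L, from a fresh alkaline stock.
- Set starting pH at 5 and 6, with 100 mM citrate, since chloroperoxidase is unstable above neutrality.

Soy gets a slot because heme-free protein can raise manganese peroxidase titres in A. niger even when hemin doesn't. That varies between systems and may not hold for chloroperoxidase, so check both effects and their interaction before keeping either. If soy would hamper your purification, use yeast extract at 0 and 5 g/L instead.

Add four centre points to estimate error and curvature, two flasks of your current medium, and two of the parent strain at high hemin and soy. Keep everything else fixed at 50 mL in 250 mL flasks, a million spores per mL, 28 °C and 200 rpm. Randomize positions on one shaker.

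Take 1 mL on days 3, 4, 5 and 6, recording pH and pellet form, and measure dry weight at the end. Assay monochlorodimedone chlorination at 278 nm and pH 2.75, with chloride and peroxide, as it suffers less from heme background than ABTS. Spin samples clear and check medium blanks for UV absorbance, especially with soy. Analyse log peak activity, and rank effects by size rather than relying only on p-values.

In week two, take the three strongest factors into a face-centred central composite design, with 14 design flasks, six centre points and the same four controls. Shift the ranges towards the winning levels. If the first week's centre points vary by more than about 20%, fix the inoculum and pellet consistency first and use a replicated two-level design instead.

In week three, compare the predicted optimum, the best observed medium and your original, with six flasks each. Use the remaining six for controls and your intended production flask size. Turnaround is only a day, so make concentrated stocks and set up the analysis before you start.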